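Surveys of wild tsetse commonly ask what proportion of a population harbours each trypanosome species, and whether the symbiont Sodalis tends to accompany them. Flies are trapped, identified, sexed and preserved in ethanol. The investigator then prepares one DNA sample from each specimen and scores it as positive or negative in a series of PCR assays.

The customary whole-fly extraction overstates infection because it includes parasite DNA left from feeding. Such DNA reportedly survives up to eight days in the abdomen, compared with a day in the head. Therefore, remove the head and proboscis together and extract them alone. This single preparation detects Sodalis, T. vivax, T. congolense and T. brucei, the last much more frequently than its life cycle would suggest. Positivity remains a proxy that overlooks infections confined to the midgut. Since the persistence estimates are preliminary, compare heads with abdomens in a subset where affordable.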